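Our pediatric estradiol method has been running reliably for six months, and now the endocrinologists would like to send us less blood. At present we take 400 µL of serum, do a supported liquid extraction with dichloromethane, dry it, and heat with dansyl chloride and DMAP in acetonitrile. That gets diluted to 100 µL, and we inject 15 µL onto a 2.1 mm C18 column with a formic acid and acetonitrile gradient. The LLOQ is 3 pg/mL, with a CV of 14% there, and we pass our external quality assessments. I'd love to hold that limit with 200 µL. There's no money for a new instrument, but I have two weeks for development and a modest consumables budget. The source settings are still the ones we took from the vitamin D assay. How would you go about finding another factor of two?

I'd get the factor of two by injecting more of the extract, since 85% currently stays in the vial, then tune the source and try a different base for extra margin. Making 200 µL of serum up to a final 50 µL and injecting 15 µL puts the same 0.18 pg on column at the LLOQ, with the same matrix load.

Spend the first few days on that. Halve the reagent and diluent volumes so the final composition stays the same, and use tightly capped, tapered glass vials, checking needle depth. Rinse the dried extract down carefully. If the smaller reaction is erratic, keep 100 µL and inject 30 µL. That doubles the reagent and solvent load, so divert the early eluent and watch for fronting. A weaker starting gradient helps focusing, but an overly aqueous diluent can lose the derivative to the walls.

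Next, optimize the source, because the vitamin D settings are unlikely to be ideal. Use repeated injections of a low serum pool to adjust gas temperature, gas flows, spray voltage and probe position, followed by collision energy for m/z 506 to 171. Judge by signal-to-noise and precision, since dansyl background can rise along with the peak. Aim for 12 to 15 points across it.

Give a day to trying quinuclidine in place of DMAP, which tends to give less dansyl estradiol, possibly because it is the weaker base. Use the free base in acetonitrile, enough to neutralize the HCl released, starting at 60 °C for 15 minutes and diverting it to waste. You might gain up to about 1.5-fold, but that isn't assured, so compare both bases on split extracts. Use absolute areas and signal-to-noise, since the internal standard ratio hides a low yield.

Run full procedural blanks early, as any fixed contamination counts twice as much with half the serum. Match the extraction bed to the smaller load, and check whether another portion of dichloromethane recovers more estradiol.

If you're still short, spend the budget on a more efficient column, with phenyl-hexyl worth trying if interferences are the limit. Fall back on 250 to 300 µL if necessary.

Keep week two for validation. Run five or six replicates at 3 pg/mL on at least three days, aiming for CV and bias within 20%. Check matrix effects and carryover, then compare both methods on leftover quality assessment material and 20 to 40 samples or pools, weighted towards prepubertal concentrations.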